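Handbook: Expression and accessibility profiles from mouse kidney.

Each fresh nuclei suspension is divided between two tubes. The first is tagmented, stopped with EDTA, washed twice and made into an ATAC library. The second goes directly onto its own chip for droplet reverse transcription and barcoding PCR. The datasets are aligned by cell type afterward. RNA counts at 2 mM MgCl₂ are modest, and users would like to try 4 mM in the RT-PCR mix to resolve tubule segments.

The nuclei entering RT-PCR have never met Tn5, because the suspension is divided before tagmentation. Extra magnesium threatens ATAC quality when tagmented nuclei lyse inside the RT-PCR droplet, where residual enzyme and free adapters apparently create off-peak reads. That arrangement calls for decoy DNA and an adapter-blocking oligonucleotide. Here the RNA droplets contain neither source of background, and the ATAC material never touches their mix. Optimize for RNA in the ordinary way, without either additive.

1. Prepare one batch of nuclei, keeping it cold and protected with RNase inhibitor. A shared preparation prevents differences in tissue handling from being mistaken for a magnesium effect.
2. Process the ATAC tube by the existing protocol and apply its usual quality checks. Nothing in that reaction is changing, so it needs no new controls.
3. Divide the RNA portion among mixes giving 2, 3 and 4 mM MgCl₂ in the droplet. A short series shows whether the benefit is still rising or has leveled off.
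4. Hold nucleotide concentrations constant. Nucleotides bind magnesium, so changing them also changes how much is available to the enzymes.
5. Load the same concentration of nuclei in each condition, reverse-transcribe at 42°C for 90 minutes and use identical PCR cycling. This keeps doublet rates and incubation time from confusing the comparison.
6. Inspect the cDNA size profiles. Higher magnesium can favor primer dimers and nonspecific products in any PCR, and these waste sequencing reads.
7. Compare UMIs and genes per nucleus at the same read depth, since deeper sequencing alone raises both. Check that familiar tubule markers distinguish the expected segments.
8. Adopt the concentration with the best clean RNA yield, and confirm it on a second preparation to make sure the gain repeats.

Revisit this decision if the lab ever begins feeding tagmented nuclei into the RT-PCR droplets.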